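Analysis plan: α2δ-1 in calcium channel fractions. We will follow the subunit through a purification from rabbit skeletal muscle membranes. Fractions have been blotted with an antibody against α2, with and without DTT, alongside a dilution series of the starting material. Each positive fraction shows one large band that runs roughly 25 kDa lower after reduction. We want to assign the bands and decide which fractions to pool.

We will assign the unreduced band to disulphide-linked α2δ-1 and the reduced band to α2. A downward shift is misleading for soluble, C-terminally truncated protein secreted from HEK293 cells, which can migrate faster after reduction while mostly uncleaved. Our material is the native, membrane-anchored subunit from muscle. That form is normally processed, so release of δ is the appropriate reading, and no additional test of cleavage is planned.

Apparent sizes will be interpolated from a plot of log marker mass against relative migration. We will report them as apparent values, since the protein is heavily glycosylated. No δ band is expected, because the antibody recognises α2.

For each fraction, we will measure the reduced α2 band, subtract local background, and convert the signal to a relative concentration using the dilution series. Samples outside the linear range will be diluted and rerun. Multiplying concentration by fraction volume will give relative recovery. Adjacent fractions spanning the peak will be pooled and described as containing native α2δ-1 with the expected reduction pattern.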